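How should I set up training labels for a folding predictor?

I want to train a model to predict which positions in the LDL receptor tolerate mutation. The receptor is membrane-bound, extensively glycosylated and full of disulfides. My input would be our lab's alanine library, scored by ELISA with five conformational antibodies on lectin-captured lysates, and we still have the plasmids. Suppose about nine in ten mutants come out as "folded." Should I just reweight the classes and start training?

Check the "folded" labels first, because reweighting cannot repair labels that depend on the assay. A held-out set from the same ELISA won't expose that either.

In the hepatitis C glycoprotein E1E2, mutants that pass lectin-capture ELISA can look globally misfolded by flow cytometry of fixed, permeabilized cells. The gap is concentrated in one region, its cause is unresolved, and neither assay is known to be closer to the truth. For your receptor this is a possibility to test. If it applies, your model could learn a regional assay effect as structural tolerance.

A few plates will give you a first answer:

1. Pull about ten "folded" mutants from the regions that look most tolerant, making sure to include buried and conserved positions.
2. Find the linear range of each antibody on wild type in both assays. A reasonable cytometry starting range is 0.33–2.0 μg/ml, with signal exceeding five times background.
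3. Transfect in replicate alongside wild-type, mock, misfolded and expression controls.
4. Lyse part of each sample for ELISA at the original and linear-range dilutions. Stain the remainder with the same five antibodies after 4% paraformaldehyde fixation and 0.1% saponin permeabilization.
5. Remove the mock signal and scale to wild type. Mark a mutant as possibly globally misfolded in a given format if all five values are under 50%.

Whatever you find, name the model's target after the assay, such as "retains binding in lectin-capture ELISA." Even passing both formats doesn't guarantee LDL uptake.

If the two sets of calls match, spot-check influential mutants and train on the ELISA data. If they match only after dilution, regenerate the labels under those conditions. If they still differ, rerun the affected regions both ways, tag the conflicts as format-dependent and keep them out of the tolerant class unless separate stability or uptake measurements put them there.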